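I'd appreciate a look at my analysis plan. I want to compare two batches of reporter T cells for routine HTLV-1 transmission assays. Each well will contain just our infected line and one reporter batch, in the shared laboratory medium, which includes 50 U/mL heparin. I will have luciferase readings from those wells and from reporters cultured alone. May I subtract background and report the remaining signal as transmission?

The standard approach is to take the readout at face value, and it goes wrong when that readout is interferon from plasmacytoid dendritic cells used as a stand-in for transmission. Heparin at your concentration increases those cells' interferon output and their contacts with infected cells, without a detectable change in transmission to reporter T cells.

Your wells contain no dendritic cells, and you are measuring the very outcome that does not detectably change. Whatever turns out to explain the extra interferon, it does not enter your comparison. You are also making no claim that heparin blocks anything, and both batches will be in the same medium.

Plate the two batches with the same preparation of infected cells, keeping cell numbers and timing equal. Subtract each batch's own reporter-only background, then compare the corrected signals across your replicates. Record the heparin with the other medium ingredients in your methods. There is no need for an interferon assay or a TLR7 agonist control here. Go ahead and report the corrected signal as transmission.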